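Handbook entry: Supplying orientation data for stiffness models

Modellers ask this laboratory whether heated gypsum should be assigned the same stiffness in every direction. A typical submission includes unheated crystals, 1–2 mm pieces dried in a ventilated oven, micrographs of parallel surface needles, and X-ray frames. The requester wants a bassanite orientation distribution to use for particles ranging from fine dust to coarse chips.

Supply separate descriptions for fine and coarse material. Expect millimetre pieces to be essentially random inside despite their aligned surfaces, apparently because trapped water causes dissolution and reprecipitation even in a ventilated oven. Micrometre grains let water out and can stay oriented.

1. Grind some unheated gypsum to pass a 35 µm sieve, keeping other pieces whole. This step matters most, because grinding after heating cannot recover orientation. Heat both uncovered at 130 °C, starting with one hour.
2. Divide percentage mass loss by 15.7 to estimate the converted fraction. A loss near 20.9% signals soluble anhydrite, which quickly reverts to bassanite in air. Keep products under dry nitrogen.
3. Disperse the fines in absolute ethanol onto carbon-coated TEM grids. Promptly collect diffraction from several grains and positions, since each pattern samples only a few hundred nanometres. Single-crystal spots from a porous, originally single grain support inherited orientation.
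4. Stay below roughly 3,000 electrons/Å² and watch for damage. Disappearance of weak h0l spots with odd l indicates insoluble anhydrite. Index new rings, because CaO could be mistaken for random bassanite.
5. Rotate whole pieces through 360° in 5° steps, using Mo-Kα radiation and an area detector. Calculate pole figures, which give the bulk distribution the model needs.
6. Heat another piece at 100 °C for 30 minutes and view it in transmitted light while it remains transparent. Cavities and disordered fibres support the trapped-water explanation.
7. State the cell setting to avoid misassigned axes. Gypsum's chains follow [101] in I2/a or I2/c and [100] in C2/c, and should become bassanite's c-axis. Confirming this requires indexing the parent.

Recommend random crystallite orientations where pole figures are featureless, and alignment within each fine grain where spots support it. The crossover size is unknown, so measure a thickness series by one technique before modelling intermediate sizes. Evidence is limited, so recheck new gypsum sources and humid or sealed conditions.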